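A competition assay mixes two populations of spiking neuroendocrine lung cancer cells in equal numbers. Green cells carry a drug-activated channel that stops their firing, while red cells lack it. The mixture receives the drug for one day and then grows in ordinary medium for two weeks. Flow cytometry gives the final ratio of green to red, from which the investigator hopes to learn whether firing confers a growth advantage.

The change in log ratio sums the growth differences over time. Let silence lower green growth by s per day, and let compensatory overactivity after release raise it by r for d days. Relative to vehicle, T days of drug give:

Change in ln(green/red) = −sT + rd.

With T = 1, the second term can dominate, so green can win precisely because firing helps growth. Since d is unknown, eliminate release: supply drug until harvest and verify continued silencing. A ratio below that of vehicle then supports a growth advantage from firing.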